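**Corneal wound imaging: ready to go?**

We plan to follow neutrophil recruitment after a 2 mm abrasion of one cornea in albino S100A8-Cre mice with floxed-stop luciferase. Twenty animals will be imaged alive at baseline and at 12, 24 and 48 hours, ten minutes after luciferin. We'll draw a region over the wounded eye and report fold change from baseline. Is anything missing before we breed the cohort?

**Best answer**

You've matched the driver to the cell, but you haven't established that the site will outshine its neighbours. When an entire animal carries a reporter, any nearby tissue that activates it contributes to the reading. That light can bury a real change, and its fluctuations can imitate one.

Your cornea sits between eyelids and close to the snout and ears, and exposed skin in this line is luminous before any injury. You might conclude that few neutrophils arrive, or mistake a generally bright session for recruitment.

I can't say that this will happen in the cornea, but there is a warning from just behind it. For neutrophil-rich mycobacterial uveitis, the right choice is LysM-Cre, because the supposedly more specific S100A8-Cre doesn't reliably distinguish the inflamed eye in a living mouse. The evidence is limited, and skin glow is only a candidate explanation.

So hold the breeding until you have compared the live contrast of both lines in a few animals. Shield the ears and snout, use one luciferin batch, and average three or four exposures. Replace fold change with wounded-eye flux minus fellow-eye flux, divided by head-fur flux from the same session. Commit to a driver when that value rises above baseline and sham values and tracks corneal flow cytometry. If it is LysM-Cre, which labels myeloid cells broadly, get the neutrophil share from the flow samples.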